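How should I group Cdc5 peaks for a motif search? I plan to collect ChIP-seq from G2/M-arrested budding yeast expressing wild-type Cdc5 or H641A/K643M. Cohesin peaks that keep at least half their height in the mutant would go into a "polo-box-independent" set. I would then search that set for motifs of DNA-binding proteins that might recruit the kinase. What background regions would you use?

Sorting peaks by this phosphate-pincer mutant is common, but it will fill your "independent" set with docking-dependent sites, whichever background you pick. The allele preserves roughly 50–70% of cohesin-site signal, even though almost all recruitment there requires the polo-box and phosphorylatable Scc1 residues.

Classify with W517F/V518A/L530A instead, covering growth with a wild-type copy that you shut off beforehand. It nearly empties those sites. Cross-check with Scc1-S183A/S194A/S195A/S219A/S220A, which dislodges normal Cdc5. Hold off on the motif search unless some cohesin peaks survive both tests.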